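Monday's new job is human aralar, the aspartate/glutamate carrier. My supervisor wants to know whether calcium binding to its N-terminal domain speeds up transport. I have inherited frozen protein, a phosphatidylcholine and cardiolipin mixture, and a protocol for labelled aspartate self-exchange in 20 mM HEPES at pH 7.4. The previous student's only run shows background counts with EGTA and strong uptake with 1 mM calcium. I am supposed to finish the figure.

I should rerun this with 1.5 mM free Mg²⁺ in both conditions and the carrier domain alone beside the full protein. Cardiolipin vesicles deprived of counter-charges can stop supporting transport, so the old run may just show calcium rescuing the membrane. That evidence comes from the related carrier citrin, and I must test aralar itself.

First I will treat buffers with Chelex at 3 g/L, before magnesium goes in. I will strip the protein for 30 minutes in 50 mM each of EGTA and EDTA, then desalt into 5 mM EGTA, leaving out EDTA because it would capture magnesium. Reconstitution gets 5 mM EGTA and about 3 mM ultrapure MgCl₂, and the columns and washes get magnesium too. The calcium samples need about 6 mM CaCl₂, matched free magnesium and a pH correction.

If the lone carrier domain is silent without calcium, I will raise magnesium until uptake plateaus. A folded alanine mutant of the calcium site is my second control. The figure says "regulated" only if calcium raises the wild type's rate per incorporated protein and leaves both controls unchanged.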